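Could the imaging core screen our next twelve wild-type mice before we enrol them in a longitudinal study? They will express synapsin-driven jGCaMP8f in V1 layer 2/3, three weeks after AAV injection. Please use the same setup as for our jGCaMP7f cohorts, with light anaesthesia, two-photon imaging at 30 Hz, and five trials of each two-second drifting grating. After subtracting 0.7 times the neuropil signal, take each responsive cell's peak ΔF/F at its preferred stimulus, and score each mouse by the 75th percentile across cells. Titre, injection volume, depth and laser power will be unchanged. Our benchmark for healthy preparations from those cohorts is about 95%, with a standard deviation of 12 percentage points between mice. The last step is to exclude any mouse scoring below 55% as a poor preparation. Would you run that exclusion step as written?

A cutoff of 55% lies more than three standard deviations below the benchmark, so ordinary variation would almost never exclude a healthy jGCaMP7f mouse. Five trials give noisy peaks, and choosing the preferred stimulus biases them upward, but the benchmark was built the same way. Anaesthesia, neuropil subtraction, depth and laser power all influence ΔF/F, and all are unchanged. Sampling at 30 Hz may clip the faster indicator's briefest transients, although that loss should be modest during sustained firing.

The indicator itself is harder to set aside. Peak ΔF/F depends on resting brightness, dynamic range and kinetics as well as on the health of the neurons. jGCaMP8f reports single spikes well, but a two-second grating evokes a train, and the peak then depends on how much signal accumulates between spikes. Because jGCaMP8f decays considerably faster than jGCaMP7f, less of each transient remains when the next arrives. Identical firing could therefore produce a substantially smaller peak, and matching the titre does nothing to correct this.

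How much smaller would matter? If healthy responses were 70% of the old ones, the cohort would centre near 66%, and with proportional scatter about one mouse in twelve would fail. At half the old amplitude, it would centre near 48%, and most would fail. These figures are illustrations, but nothing supplied rules them out. The rejected animals could have clear windows and well-tuned cells, while their low scores would be blamed on surgery or injection. Those enrolled would be an unusually responsive subset, liable to show a spurious decline at later sessions through regression to the mean.

The size of the shift is uncertain, but there is little reason to trust that the threshold transfers. The core should image and score all twelve as requested, but should not apply the 55% exclusion. Preparation quality should instead be judged, blind to score, from window clarity, motion, nuclear filling and the presence of reliable tuned responses. The mice that pass can then supply a provisional jGCaMP8f benchmark.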